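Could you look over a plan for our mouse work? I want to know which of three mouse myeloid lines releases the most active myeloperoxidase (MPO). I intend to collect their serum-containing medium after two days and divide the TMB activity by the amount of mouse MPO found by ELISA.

Your ratio will come from enzyme that has sat in medium for hours, with the ELISA counting it whether active or not. Human MPO from HL60 and T47D cells is irreversibly inactivated there by hydrogen peroxide, unequally between lines, and catalase protects it. Mouse MPO needs checking.

Grow each line for 48 hours with and without catalase, trying 0.5 µM and renewing both media daily. Add 50 nM to every harvest, capture with an antibody against mouse MPO, and wash away catalase before TMB. If specific activity rises, use catalase throughout for all three lines.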